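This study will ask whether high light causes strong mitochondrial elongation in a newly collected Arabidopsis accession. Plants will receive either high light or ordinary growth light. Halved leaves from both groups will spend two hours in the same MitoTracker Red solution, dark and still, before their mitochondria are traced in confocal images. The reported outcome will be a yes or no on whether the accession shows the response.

**Rationale.** Cut Arabidopsis leaves given a long, concentrated MitoTracker Red soak have longer mitochondria than unstained reporter leaves. Nobody has established whether the dye or the soaking does this. It matters when stained lengths are offered as normal values or used to size a response, and those aims call for freshly mounted reporter tissue.

Our outcome is only whether strong elongation occurs, and both groups receive identical staining. The high light response remains visible on top of the raised baseline. Ordinary staining therefore answers the question, and crossing in a reporter would add months of unnecessary work.

**Procedure and analysis.**

1. Assign plants of the same age to the two light conditions at random, and sample leaves at the same rosette position.
2. Prepare one dye solution for each session. Use equal volumes and the same temperature for all samples.
3. Stagger the start of staining so that each leaf reaches the microscope after two hours. Alternate the groups. In practice, longer incubation gives longer mitochondria, so neither group may wait longer than the other.
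4. Image the same cell layer with fixed magnification and acquisition settings, choosing fields by a rule set beforehand.
5. Code the files, and have someone unaware of the treatments trace all in-focus mitochondria.
6. Calculate one mean length per plant. Plants are the replicates, because mitochondria within a leaf are not independent.
7. Compare the groups with a linear model containing light treatment and session, and plot every plant's value.

**Reporting.** Plots will be labelled as measurements of stained tissue. The control mean will not be called normal length, and the difference will not be presented as the size of the change in intact plants. If the high light group is clearly and consistently longer, we will report that the accession shows the response.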